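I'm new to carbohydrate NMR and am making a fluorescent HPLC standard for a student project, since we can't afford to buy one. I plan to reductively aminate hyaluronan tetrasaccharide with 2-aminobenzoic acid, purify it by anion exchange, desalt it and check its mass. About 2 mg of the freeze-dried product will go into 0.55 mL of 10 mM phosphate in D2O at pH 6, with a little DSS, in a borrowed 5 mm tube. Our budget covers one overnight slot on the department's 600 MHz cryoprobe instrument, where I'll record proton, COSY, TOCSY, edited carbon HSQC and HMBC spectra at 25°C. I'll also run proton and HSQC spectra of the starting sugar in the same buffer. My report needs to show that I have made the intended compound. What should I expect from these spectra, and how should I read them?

Your sample will be about 4 mM, which is ample for these experiments overnight on a cryoprobe. Assuming the usual tetrasaccharide with GlcNAc at the reducing end, labelling opens that ring. Its α and β anomeric signals, near 5.15 and 4.7 ppm, should vanish, leaving three anomeric HSQC peaks around 4.4–4.7 ppm, with carbons at 103–106 ppm. You should also see two acetyl singlets near 2 ppm and four aromatic protons between about 6.7 and 7.9 ppm.

Crowding at 3.3–4.0 ppm need not worry you, because you can prove the structure without assigning everything. Water near 4.77 ppm may hide the starting β anomer, but the α signal will still reveal unreacted sugar. A smaller second set of product peaks could be the C2 epimer formed during labelling, which your mass check would miss.

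The risk I would take more seriously is trace paramagnetic metal from salts, glassware or the borrowed tube. The label's neighbouring amine and carboxylate can chelate copper or iron, and glucuronic acid binds them too. Very little metal can broaden the signals around the new bond and erase their HMBC correlations while DSS stays sharp, making a good product look wrong. Your sample may well be clean, but you have no second slot.

So pass the product and buffer through a little well-rinsed sodium-form Chelex before the final freeze-drying, resetting the pH to 6, and soak the tube in EDTA before rinsing it thoroughly. Then run your list, and start reading from the edited HSQC. Look for a new CH2, opposite in phase to the CH peaks, near 3.2–3.5 ppm and 45 ppm. An HMBC correlation from those protons to the aromatic carbon near 150 ppm proves attachment, and COSY and TOCSY connect them to the opened sugar. Together with three surviving anomeric peaks and the right mass, that makes your report's case.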